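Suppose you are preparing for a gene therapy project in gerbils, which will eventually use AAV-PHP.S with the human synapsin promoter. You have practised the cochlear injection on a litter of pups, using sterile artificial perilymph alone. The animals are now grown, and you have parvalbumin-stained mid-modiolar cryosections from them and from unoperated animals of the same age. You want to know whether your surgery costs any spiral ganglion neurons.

Are those slides good enough? They would fall short if you were asking where the vector was expressed. Even with the synapsin promoter, it can label most inner hair cells after neonatal injection, and to count those properly you want slices around 220 µm thick, cut perpendicular to the modiolus.

Now, what was in your pipette? It held only artificial perilymph. No cell has received a transgene, so there is no stray expression to find. You are simply counting neurons, and a mid-modiolar section lays out the ganglion in every turn.

Use the slides you have. Ask someone to hide the labels, and choose several well-spaced sections per ear. Trace Rosenthal's canal, count the stained neurons that show a nucleus, and divide by the traced area. Average within each animal, keeping the turns separate. Then divide the density in operated ears by the density in unoperated animals. That ratio estimates survival, and you should report it with its uncertainty, treating each animal as one observation.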